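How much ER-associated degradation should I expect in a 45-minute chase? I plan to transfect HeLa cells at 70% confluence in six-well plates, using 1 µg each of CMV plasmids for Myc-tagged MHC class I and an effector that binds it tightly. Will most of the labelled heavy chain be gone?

Best answer: You are asking cells to handle an unusually large amount of one protein in the usual way. At such levels, normal sorting and disposal often fail to keep pace. Plant biologists see a version of this when an overproduced Golgi phosphate transporter turns up at the cell surface, probably letting phosphate out and disguising the fact that it works.

Your flood of heavy chain must pass through the cell's own ubiquitination and extraction factors, which will probably saturate. Much of the band may remain, and you could blame a perfectly good effector.

Tight binding and plentiful effector don't ensure that a CMV-driven substrate is destroyed. Drive the heavy chain from the weaker SFFV U3 promoter, since simply diluting the CMV plasmid can leave individual cells overloaded. Start with 50 to 500 ng per well, equalise total DNA, and settle on the lowest dependable signal before optimising the effector.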